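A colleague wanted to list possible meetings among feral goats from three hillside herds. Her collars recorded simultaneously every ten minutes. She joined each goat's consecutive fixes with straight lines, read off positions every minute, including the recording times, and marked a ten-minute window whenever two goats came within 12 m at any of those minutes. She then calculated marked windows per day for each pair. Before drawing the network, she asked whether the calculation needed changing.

The calculation can stand. The concern with filling in tracks for herd animals arises when a movement model smooths each individual separately. Such a fit can move positions away from the recorded fixes. If the contact distance is similar to the GPS error, companions can be shifted out of range for whole windows, and their rates can fall even while new links appear between herds.

Here, however, the straight lines pass through every fix, and the fixes are simultaneous. Her minute grid includes those times. Two goats recorded within 12 m are therefore exactly as close in the filled-in tracks, and their window is marked. The intervening minutes can add marked windows but cannot remove any. There is no reason to search for erased contacts or to fit a joint model to prevent them.

She has also counted at the original ten-minute interval, which avoids inflating totals by counting each minute separately. She should draw the network as planned, describing meetings between fixes as inferred, since goats do not walk in perfectly straight lines.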